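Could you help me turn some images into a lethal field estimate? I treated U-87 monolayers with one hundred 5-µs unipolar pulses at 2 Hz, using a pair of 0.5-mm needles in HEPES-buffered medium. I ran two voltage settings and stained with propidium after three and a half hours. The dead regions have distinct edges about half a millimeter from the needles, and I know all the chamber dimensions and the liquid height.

A lesion's edge lies where the local field was just sufficient to kill. Calculating that field becomes unreliable when pulses of around 100 µs or more load a narrow cathode with bubbles. Yours last only 5 µs, so your matched needles are suitable. Your staining also precedes the shrinkage that cell loss and regrowth can cause by the following day. Go ahead with your existing images.

1. Build a model of your needles, chamber, and liquid height, and solve it at 1 V.
2. Measure the distance r from the middle of the anode to the lesion edge, at 90 degrees to the needle-to-needle line.
3. Extract e(r), the field per volt at that point, about 5 µm above the dish.
4. Report V × e(r), where V is your applied voltage, alongside pulse width, count, and frequency.

Agreement among laboratories is mixed, so verify that your two settings give matching thresholds. As routine checks, test heating with a thermochromic sheet and, if this line is new to you, compare staining times over 24 hours. Tissue would need its own validation.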